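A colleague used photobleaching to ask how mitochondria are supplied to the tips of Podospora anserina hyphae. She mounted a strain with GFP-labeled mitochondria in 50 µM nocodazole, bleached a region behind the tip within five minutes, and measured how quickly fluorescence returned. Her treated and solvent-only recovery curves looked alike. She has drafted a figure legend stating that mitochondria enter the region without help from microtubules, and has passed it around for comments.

The legend is premature, because nothing shows that the microtubules disappeared. Her concentration suits budding yeast, but removing Podospora microtubules on mounting takes around seven times as much, about 350 µM. Even half of that leaves bundles. Mitochondria could have entered the bleached region along those, producing an ordinary recovery curve.

She should begin with a tubulin reporter strain, mounted exactly as for bleaching, and examine the same hyphal region at the same delay. The series should rise about twofold from 30 to 350 µM, and her working dose should be the lowest that leaves no bundles. This matters all the more because the evidence for the high requirement is slim and other groups' experience is mixed.

A 10 mg/mL DMSO stock makes the range practical: 10.5 µL per mL of final medium gives the highest dose, with roughly 1.1% solvent to match in controls. Dilutions must be fresh and free of crystals.

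She can then bleach again, ideally with tubulin visible in a second color. Slower recovery would call for a washout control to assess toxicity.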